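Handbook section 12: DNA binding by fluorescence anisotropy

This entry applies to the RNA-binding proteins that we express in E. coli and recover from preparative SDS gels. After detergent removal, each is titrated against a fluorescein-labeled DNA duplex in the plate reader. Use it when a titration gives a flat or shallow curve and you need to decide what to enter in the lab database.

1. Digest one aliquot with RNases A and T1 (30 minutes, 37°C) and mock-incubate another. Host RNA can survive denaturing purification and flatten the curve by blocking DNA binding.
2. Verify solubility and RNA removal, because digestion can precipitate protein or stop short. Require an RNA-free gel lane and, after fragment removal, A260/280 near 0.5–0.7.
3. If either check fails, try anion exchange or on-column urea washes with refolding, then recheck.
4. Titrate both aliquots on one plate. Stronger binding after digestion indicates masking.
5. Include duplex with matching RNase doses alone, since RNase A can bind DNA and raise anisotropy.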